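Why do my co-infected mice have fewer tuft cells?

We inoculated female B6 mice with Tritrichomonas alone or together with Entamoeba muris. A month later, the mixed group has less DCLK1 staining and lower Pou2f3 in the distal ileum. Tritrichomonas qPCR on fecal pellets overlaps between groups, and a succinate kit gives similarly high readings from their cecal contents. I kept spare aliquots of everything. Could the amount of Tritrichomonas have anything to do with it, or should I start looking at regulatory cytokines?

It could, because neither assay excludes a smaller Tritrichomonas population. Pellets confirm colonization and reveal a collapse, but they can miss a real decline in the cecum. Succinate follows burden only loosely and can remain high when the tuft response is reduced. The quantity that tracks ileal tuft transcripts is cecal protist burden, so measure that before buying cytokine assays.

Take about 150 mg from each cecal aliquot and extract DNA using two rounds of bead-beating separated by five minutes at 95°C. Run ribosomal DNA qPCR with purified amplicon diluted from 10⁷ copies downward. Your stock's copies/µL equal (ng/µL × 6.022 × 10¹⁴)/(660 × amplicon length in base pairs). Ileal contents may seem more relevant, but they frequently fail to amplify.

Now put cecal copies on the x-axis and Pou2f3 on the y-axis, with one point per mouse, and test for a group effect after accounting for burden. If a single line describes everyone, lower burden is a plausible explanation, though only a correlational one. If the mixed group responds less at equal burdens, look for an additional mechanism.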